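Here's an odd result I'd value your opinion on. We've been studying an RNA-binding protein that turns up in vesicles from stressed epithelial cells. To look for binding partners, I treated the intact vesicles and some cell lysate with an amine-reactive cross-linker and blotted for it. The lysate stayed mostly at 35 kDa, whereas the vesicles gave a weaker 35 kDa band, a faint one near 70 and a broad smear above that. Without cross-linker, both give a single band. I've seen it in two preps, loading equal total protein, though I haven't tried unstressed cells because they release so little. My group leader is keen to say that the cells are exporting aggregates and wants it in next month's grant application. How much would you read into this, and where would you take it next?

I'd read it as evidence that the protein has close neighbours in vesicles, but not yet as aggregation. Even soluble protein can give a cross-linked smear in vesicles while staying monomeric in lysate, possibly because cargo is tightly packed, and equal loading doesn't correct for that. Assembly on RNA is the next possibility. The 70 kDa band could be a dimer or another partner, and the single band without cross-linker gives no sign of SDS-resistant aggregates.

First I'd cross-link intact cells, lysate, intact vesicles and detergent-lysed vesicles side by side, titrating about 0.1 to 2 mM of a membrane-permeant reagent such as DSS. Reprobe for a soluble cargo protein. If that smears too, and lysis abolishes your smear, crowding is likely. Detergent can also break up real oligomers, so include vesicles sonicated before cross-linking and look for discrete bands that persist. If your signal survives lysis, add RNase beforehand to test RNA dependence.

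For aggregation itself, omit cross-linker, lyse in 1% Triton with and without RNase, spin at 100,000 g for an hour and blot both fractions. Follow up RNase-resistant pelleting with sarkosyl extraction or a filter trap, and check on a density gradient that it floats with vesicles. Meanwhile, start pooling vesicles from unstressed cells. If your protein is present and soluble in those, cross-link them at matched amounts of it to see how much smear arises without aggregation.

For the grant, I'd write that "cross-linking suggests the protein occupies a crowded or higher-order environment in vesicles from stressed cells", and make aggregate export the hypothesis. Both experiments should fit into the month, though the unstressed control may take longer.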